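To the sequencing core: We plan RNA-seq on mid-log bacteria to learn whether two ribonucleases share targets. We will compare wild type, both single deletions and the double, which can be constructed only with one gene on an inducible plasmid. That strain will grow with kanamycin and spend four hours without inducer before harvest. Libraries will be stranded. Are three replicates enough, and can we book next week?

Replication depends on what the fourth strain represents, and yours still carries something used to build it. Such aids tend to stay because difficulty making a mutant is read as proof that it cannot live, although biased recombination or slightly slower growth could also prevent recovery.

Here, uninduced expression could keep degrading shared targets, so you would underestimate the overlap. Kanamycin and plasmid burden could move transcripts either way. More replicates would only measure these biases more precisely.

Your mutant may live without the plasmid, so try curing it before booking. Freeze a stock, then dilute several cultures 1:1,000 daily in rich medium without antibiotic or inducer. Screen colonies at each passage, keep the earliest sensitive clones, and confirm both deletions and plasmid loss by PCR. Send us genomic DNA from the parent, the intermediate and the cured clones. Test any extra mutation by restoring that gene and by disrupting it alone in the parent. If the null is healthy and needs no suppressor, book at least three independent cultures per strain, all grown without kanamycin or inducer.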